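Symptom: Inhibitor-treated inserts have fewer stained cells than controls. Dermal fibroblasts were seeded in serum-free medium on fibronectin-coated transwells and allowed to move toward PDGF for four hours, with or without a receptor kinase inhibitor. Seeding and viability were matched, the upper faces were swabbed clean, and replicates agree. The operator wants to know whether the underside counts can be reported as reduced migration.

Assessment: They can. Underside counts become misleading when cells pass through and then drop into the lower well, which is chiefly a concern in runs of a day or more, particularly with serum above the membrane or weakened anchoring. This run lasted four hours with a serum-free upper chamber, leaving these firmly adherent cells little opportunity to cross and then detach.

Action: Average the fields for each insert, express treated counts relative to vehicle, and compare across independent experiments. Report that the inhibitor reduced migration toward PDGF under these conditions.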